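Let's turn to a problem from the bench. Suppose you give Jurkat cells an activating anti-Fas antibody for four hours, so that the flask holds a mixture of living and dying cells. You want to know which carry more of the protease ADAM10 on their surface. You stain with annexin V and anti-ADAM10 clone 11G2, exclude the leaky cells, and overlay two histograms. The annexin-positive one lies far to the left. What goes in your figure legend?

For now, you write “11G2 epitope accessibility,” and you add that abundance is undetermined. This antibody binds the disintegrin domain. The phosphatidylserine that makes your cells annexin-positive probably draws that domain too close to the membrane for binding, so staining can nearly vanish while ADAM10-dependent shedding increases. Subtracting an isotype won't recover a hidden epitope.

To learn how much protein is there, change the measurement. Sort the intact cells by annexin binding and check caspase status in each fraction. Label equal numbers on ice with membrane-impermeant biotin, quench, lyse, and pull down with streptavidin. Then run a denaturing blot for mature ADAM10. Include an unbiotinylated sample, and probe for a cytosolic protein to catch leakage.

Now divide the background-subtracted apoptotic signal by the background-subtracted live signal, once for the blot and once for flow. If both fall similarly, that supports real loss. If flow falls much further, that supports masking. You do need this check, because the masking explanation rests on indirect evidence and simplified simulations.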